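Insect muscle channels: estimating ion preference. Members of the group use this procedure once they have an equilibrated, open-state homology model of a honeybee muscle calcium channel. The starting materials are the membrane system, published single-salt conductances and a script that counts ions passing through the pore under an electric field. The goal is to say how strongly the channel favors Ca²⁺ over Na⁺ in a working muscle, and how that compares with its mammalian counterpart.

1. Work out the effective voltage for both species' models. Use V = fELz, with charge-scaling factor f, input field E and box height Lz. Identical fields in different boxes give different voltages, which can masquerade as a species difference.

2. Calibrate the ions, because full charges tend to make calcium bind too tightly. Scale ions and charged side chains together, delete overlapping NBFIX terms, and adjust the calcium radius until the Ca–water oxygen distance is 0.242 nm. Fit f to measured conductance near 100 mV. The value 0.87 suits CaV1 with CHARMM36m but may not transfer, so test against data you did not fit. Recalculate V afterward.

3. Run both mixtures at the same voltage, about 100 mV or lower. This choice matters most. Calcium wins by sitting in the filter and obstructing sodium, which otherwise conducts faster. Doubling the voltage to save time can turn a preference of several dozen into roughly none, even when single-salt currents remain linear.

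4. Be patient with sampling. Allow for a few Ca²⁺ events per microsecond and far fewer Na⁺ events, and add replicates accordingly. Keep any faster, high-voltage series in its own table, because pooling would bias the answer.

5. Test the block at every voltage. Compare filter occupancy and Na⁺ conductance with and without calcium, using Nq/(tV) for N crossings of unscaled charge q in time t. Weak suppression means the block is not holding.

6. Quote counts and an exact interval. A handful of sodium events leaves about a tenfold span between the limits.

7. Cross-check the barriers by free-energy calculation with the incoming third ion present, since it drives knock-on. Do not expect exp(ΔΔG‡/RT) to reproduce the count ratio, as it omits the field and other pathways.

These guidelines come from few channel models. Check the bee model at a second voltage, and do not read a simulated collapse as the real protein's behavior.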